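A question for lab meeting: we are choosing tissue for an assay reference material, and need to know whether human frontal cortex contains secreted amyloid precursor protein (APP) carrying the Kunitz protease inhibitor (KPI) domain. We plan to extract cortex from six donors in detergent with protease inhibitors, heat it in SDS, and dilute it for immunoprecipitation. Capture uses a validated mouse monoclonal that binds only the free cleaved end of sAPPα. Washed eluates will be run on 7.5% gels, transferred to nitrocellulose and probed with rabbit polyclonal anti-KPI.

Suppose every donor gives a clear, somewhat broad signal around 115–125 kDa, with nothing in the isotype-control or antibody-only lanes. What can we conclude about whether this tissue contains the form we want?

Your signal has to pass two separate tests, since the molecule must carry the free α-cleaved end to be captured and the KPI domain to be detected. The question is whether anything else could get through both.

At extraction, detergent releases full-length APP along with the soluble forms. In principle some could be cut in the tube, but cold handling, inhibitors that cover metalloproteases and prompt heating leave little opportunity, and random degradation would seldom create that exact end. Some cleavage could occur after death, but that product would still be present in the tissue you are choosing.

The next worry would be a passenger. KPI-free sAPPα could associate with full-length KPI-containing APP, or with the related protein APLP2, and bring it down on the beads. Heating in SDS should break those associations, and substantial reassembly after dilution is unlikely. Neither passenger has the free end needed for direct capture, and sAPPβ lacks it too. This makes it reasonable to place both features on the same chain.

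In the eluate, the capture antibody and anything sticking to the beads also go onto the gel. Your blank antibody-only and isotype lanes argue against both as the source. On the membrane, 115–125 kDa fits KPI-containing sAPPα, and breadth is expected from glycosylation and a possible mixture of APP751 and APP770 products. Size alone would not exclude full-length APP, but the capture step does that work. The remaining dependency is that the polyclonal really recognises the insert and not the KPI-free sAPPα captured with it.

I would conclude that these cortices contain KPI-bearing sAPPα, and proceed with the tissue as your candidate reference material. If the polyclonal has not already been checked this way, run recombinant sAPPα695 beside sAPPα751 on the blot, expecting only the latter to react. With that specificity in hand, I would be highly confident. The result identifies the secreted molecular form, without telling you how much had actually left the cells, what share of total sAPPα it represents, or which KPI isoform predominates, and none of those is needed to answer your question.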